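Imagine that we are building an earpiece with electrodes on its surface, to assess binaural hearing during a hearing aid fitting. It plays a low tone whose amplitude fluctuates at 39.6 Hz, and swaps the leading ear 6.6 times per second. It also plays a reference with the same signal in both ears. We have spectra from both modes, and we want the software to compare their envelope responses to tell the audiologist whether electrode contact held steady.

First, double the modulation rate to 79.2 Hz. The brain's response to swapping has harmonics, and the sixth falls precisely at 39.6 Hz. You may remember that one phase change can dampen the envelope response, yet repeated swaps can leave the measured peak larger. Your software would blame perfectly good electrodes. Up near 80 Hz, little harmonic energy remains, so agreement between modes is a safer guide. We know little about the size or direction of this effect at earpiece electrodes, so verify that swapping produces no peaks at 72.6 and 85.8 Hz.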